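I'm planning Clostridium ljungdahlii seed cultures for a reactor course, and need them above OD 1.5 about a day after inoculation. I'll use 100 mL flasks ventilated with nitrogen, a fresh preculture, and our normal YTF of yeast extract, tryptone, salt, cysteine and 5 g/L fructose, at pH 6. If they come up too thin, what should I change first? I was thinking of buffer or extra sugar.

Before either, consider that you're asking for fast, dense growth while trusting extracts to provide all the small necessities. Cells can burn fuel without having the materials to build anything. Isolated mouse muscle offers a comparison: stretched in a simple glucose and amino acid buffer, it switches on growth signals without measurably making more protein. Complete medium permits both, though nobody knows which ingredient matters.

Your cells will similarly look busy, consuming fructose steadily while adding little biomass. You would miss your deadline and probably blame acid.

In your case the ingredient is known, because standard YTF has too little iron for this species. Extra sugar would only raise the requirement. Add 5.6 mg/L iron(II) sulfate heptahydrate, which is 20 µM, and do it from the start. That should give about OD 2 in a day, whereas plain YTF takes two days to reach about 1.2. Ingredient lots may differ, so rehearse once with and without iron, sampling fructose often. With enough iron, consumption should keep accelerating until the sugar runs out.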